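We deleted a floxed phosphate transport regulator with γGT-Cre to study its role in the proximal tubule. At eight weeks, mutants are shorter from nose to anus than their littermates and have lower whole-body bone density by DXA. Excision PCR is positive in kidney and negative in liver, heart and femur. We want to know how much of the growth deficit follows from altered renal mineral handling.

Start with what the measurements contain:

Body length ≈ head length + trunk spine length.

Whole-body density = (axial mineral + limb mineral) / (axial area + limb area).

Wedged or fused vertebrae can shorten the first. They also change both mineral and projected area, moving density in either direction.

Next, consider how deletion arises. Brief embryonic Cre activity permanently marks a cell's descendants. Vertebrae descend from somites, spinal cord from neural tube, and femur from lateral plate mesoderm. A negative femur therefore cannot clear the axial terms, and γGT-Cre can indeed recombine in spine while sparing long bone.

The procedure follows. Run excision PCR on lumbosacral spine from several mutants, separating cord from vertebrae where possible. Score tails and radiograph spines in both genotypes. Report limb values separately. If the spine is positive, treat both totals as potentially confounded, and judge the renal contribution from excision-negative bones, minerals and hormones.

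Evidence for spinal recombination is thin, and deletion may be harmless in cells that never use your gene. Check with a Cre reporter and expression staining.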